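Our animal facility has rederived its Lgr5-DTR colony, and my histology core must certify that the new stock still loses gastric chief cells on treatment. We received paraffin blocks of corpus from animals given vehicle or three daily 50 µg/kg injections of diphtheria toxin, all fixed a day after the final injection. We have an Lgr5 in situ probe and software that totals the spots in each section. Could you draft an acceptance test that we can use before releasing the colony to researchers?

Base the certificate on the disappearance of cells containing gastric intrinsic factor (GIF), which marks mouse chief cells. A test requiring fewer Lgr5 spots could reject a perfectly good colony.

When chief cells die, the stroma makes more R-spondin 3 (Rspo3), which strengthens Wnt signaling. Lgr5 is a Wnt target, and this is probably why its transcripts appear in the remaining gland and isthmus. With your dosing schedule, the total can match controls even when hardly any chief cells remain. Extracting RNA for Lgr5 qPCR would leave you with the same problem.

I would write the test as follows.

1. Accept blocks collected about 24 hours after the final injection, as yours were. Chief cell markers start to reappear by day three, so later material can understate killing.
2. Run GIF immunofluorescence together with GSII lectin and Ki67.
3. Select equivalent corpus regions and count GIF+ cells in glands cut along their full length. Tally GIF+GSII+ cells separately, because they may be transitional or regenerating.
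4. Give each animal a depletion score of 1 − (GIF+ cells per gland ÷ vehicle mean).
5. Pass animals with almost no basal GIF+ cells, provided the vehicle animals keep theirs. There is no validated threshold, so begin with 80–90% and settle it on pilot blocks.
6. Verify on an H&E section that the chief cells are physically gone, and look for increased Ki67 in their neighbors. If usable RNA is available, lower Gif and higher Rspo3 add support.

An intact GIF+ compartment in treated animals is the finding that should hold up release.

The evidence for sustained Lgr5 is slim, and not every lab sees it. Run your probe on adjacent pilot sections to learn how it relates to GIF in this colony. If users later want certification for another organ, compare Lgr5 with an independent marker over time in that tissue.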